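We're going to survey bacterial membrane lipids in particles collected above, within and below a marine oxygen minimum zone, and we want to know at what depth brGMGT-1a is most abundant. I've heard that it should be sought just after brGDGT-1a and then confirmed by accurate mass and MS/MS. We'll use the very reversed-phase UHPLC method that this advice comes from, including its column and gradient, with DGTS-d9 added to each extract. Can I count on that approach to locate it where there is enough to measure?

Yes. In marine particulate extracts on that method, brGMGT-1a elutes as a double peak approximately 0.4 and 0.7 minutes after brGDGT-1a. You would miss it by following the bridged isoprenoids, which emerge a few minutes ahead of their unbridged relatives. Here is how I would build the profile.

First, locate brGDGT-1a at m/z 1022.010 in every sample, keeping your mass windows near 3 ppm.

Next, display m/z 1019.994 and examine the following minute before looking over the rest of the chromatogram.

Then compare the fragments of each candidate with published spectra. This is the step that removes brGDGT-1b, whose formula is the same as your target's. If nothing matches clearly, run an extract known to contain brGMGT-1a before scoring it as absent.

Finally, integrate both parts of the double peak where both are confirmed. You can sum the proton, ammonium and sodium adducts that are present and divide by the DGTS-d9 signal. Allow for the volume of water filtered, and plot that value against depth to find the maximum.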